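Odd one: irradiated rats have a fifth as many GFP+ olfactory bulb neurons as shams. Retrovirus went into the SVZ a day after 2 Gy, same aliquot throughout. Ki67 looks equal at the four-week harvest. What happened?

Most likely you injected when there were few dividing cells to infect. A standard retrovirus needs mitosis to integrate and stays active for only hours. A day after 2 Gy, many SVZ progenitors have died or stopped cycling, while the more resistant quiescent stem cells survive and repopulate the zone afterward. GFP therefore reflects the dip on day one, and Ki67 reflects the recovery by week four. Your fivefold difference may greatly overstate any lasting loss of neurogenesis.

I'd work through the possibilities in this order:

1. Fewer cells were labeled initially. Give a few irradiated and sham rats EdU or BrdU at 24 hours and perfuse two hours later. A drop in SVZ labeling similar to your GFP deficit would largely explain it. For a quicker clue, stain your existing sections for doublecortin, since a normal migratory stream and bulb suggest that production has recovered.

2. Labeled cells died later. Damaged progenitors can divide once or twice and then fail, which Ki67 at harvest would also miss. Compare GFP counts along the whole pathway at about three days and four weeks. A constant ratio between groups points to initial labeling, while a widening gap suggests later loss or reduced expansion.

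3. Labeled cells stalled or changed fate, which is less likely at this dose. Look in your current tissue for GFP cells accumulating in the SVZ or stream, and costain for doublecortin, GFAP and Olig2. If they are there, count by region and cell type.

For the next cohort, match the timing to your question. To test lasting effects on neuron production, inject two to four weeks after irradiation, once you've confirmed that proliferation has recovered. To follow cells that were exposed, label two or three days before irradiation so both groups start equal. Either way, include an early harvest to normalize against. If viral counts prove too variable, BrdU with NeuN gives you a measure independent of the injection.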